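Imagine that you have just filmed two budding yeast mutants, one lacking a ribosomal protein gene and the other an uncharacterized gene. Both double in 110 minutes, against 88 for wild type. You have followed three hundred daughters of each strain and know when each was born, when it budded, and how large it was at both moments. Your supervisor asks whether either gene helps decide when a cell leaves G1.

Let's do some arithmetic before answering. The log of budding volume over birth volume equals specific growth rate times time in G1. Your mutants grow at four-fifths of the normal rate. If one keeps normal timing, it achieves four-fifths of the log gain, and looks as though it has lost a brake. If the other waits a quarter longer, its gain comes out exactly normal. Judging by volume, you would get both wrong.

Won't a slow cell just wait until it is big enough? Daughters generally don't. For doubling times of 86 to 124 minutes, birth size predicts much the same wait.

So compare the waits. Take daughters born with at least 100 minutes of movie remaining. Make ten equal-width bins where the middle 80% of mutant and wild-type birth sizes overlap. Subtract the wild-type median duration from the mutant median in each, and average. Above zero suggests a lost activator, and below zero a lost inhibitor.

We are extending a nutritional rule to mutants, so check that your wild-type timing curves coincide on carbon sources covering these rates.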